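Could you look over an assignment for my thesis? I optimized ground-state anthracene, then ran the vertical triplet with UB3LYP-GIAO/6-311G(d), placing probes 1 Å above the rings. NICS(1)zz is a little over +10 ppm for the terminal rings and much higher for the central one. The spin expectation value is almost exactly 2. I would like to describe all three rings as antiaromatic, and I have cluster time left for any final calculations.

Spend that time on state-optimized CASSCF-GIAO in Dalton, with all fourteen π electrons in fourteen orbitals and your present geometry and basis. Read the orbital-only −σzz at your probes. UB3LYP overstates triplet antiaromaticity in small acenes by around 10–30 ppm against this reference, however clean the spin, so your terminal rings will probably prove nonaromatic. The central label should survive.

If the job won't fit, run UHF-GIAO, which tends to miss the other way. Accept matching labels. Where modest values straddle zero, give both and write "probably nonaromatic."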